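A hasty reader of a mass spectrometry trace would credit a whole peak to one minor form of the algal-bloom contaminant microcystin. Yet isomers lacking a different methyl group can share its mass, retention time and routine fragments. Only fragments that locate the missing methyl show how much belongs to the intended form.

A sugar-chain assay can mislead in the opposite direction. Adding a neutral sugar makes a short chain leave an anion-exchange column earlier, while adding a charged unit delays it. The shifts can cancel, so product emerges with starting material and a working enzyme looks idle.

In both cases, distinct molecules occupy one position and receive one name.

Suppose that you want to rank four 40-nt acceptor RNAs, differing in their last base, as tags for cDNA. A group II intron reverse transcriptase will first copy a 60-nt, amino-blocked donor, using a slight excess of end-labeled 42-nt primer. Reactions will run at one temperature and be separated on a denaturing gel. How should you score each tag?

Match the parts before choosing a score.

| Role | Microcystin | Sugar chains | Tagging |
|---|---|---|---|
| Position | Mass and retention | Retention | About 100 nt |
| Assumed occupant | Intended isomer | Starting material | Tagged cDNA |
| Hidden occupant | Other isomers | Extended chains | Donor-derived cDNA |

As with microcystin, the wanted product will be overcounted, so a poor tag could look respectable. A denser gel rescues the sugar assay, but cannot reliably separate cDNAs of equal length.

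Even 100-nt products may lack the tag. The enzyme can enter another donor internally or at its blocked end, and free primer apparently starts directly at template ends. Include a no-acceptor lane, then excise every longer region for each tag. Amplify without requiring tag sequence and collect about 100 independent reads per region. Score only the share of intensity representing complete, properly primed donor copies that continue into the tag, relative to all completed copies.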